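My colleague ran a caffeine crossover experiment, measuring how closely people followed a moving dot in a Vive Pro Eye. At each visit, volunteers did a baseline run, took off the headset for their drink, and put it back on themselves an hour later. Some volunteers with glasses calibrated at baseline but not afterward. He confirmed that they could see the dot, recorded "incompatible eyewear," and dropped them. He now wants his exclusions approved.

These exclusions are premature. The same eyewear worked an hour earlier, which points toward the fitting. Each time the headset goes on, frames can tuck its bottom rubber flaps against the lenses and mask the infrared illuminators. Seeing the dot does not show that the tracker could see the eyes.

He should repeat the affected visits and do every fitting himself, bending the flaps down, guiding the headset over the glasses, and checking that the flaps remain clear. He should also warm the headset beforehand and leave it running during the break to discourage condensation. Any failed calibration should prompt removal, a check of flaps and fog, and a fresh attempt. A volunteer's own contacts are the next option. How many failures this prevents has not been established, so he should record the outcome of each retry.

Recovered volunteers will still tend to have larger and more variable gaze errors than people without glasses. He should validate each eye against head-fixed targets after every fitting, or a change in fit could pass for an effect of caffeine.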